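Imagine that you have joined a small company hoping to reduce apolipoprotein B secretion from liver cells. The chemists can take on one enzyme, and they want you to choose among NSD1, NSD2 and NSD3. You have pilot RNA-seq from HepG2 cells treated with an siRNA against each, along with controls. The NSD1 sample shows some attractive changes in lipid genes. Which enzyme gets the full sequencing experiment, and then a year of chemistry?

Look at your control column before you choose. In HepG2, NSD1 message is barely there, about one percent of TBP or less. Those attractive changes are probably off-target effects and noise, which an NSD1 inhibitor would have no reason to reproduce.

So compare all three enzymes with TBP, then test your own cells by RT-qPCR and western, next to cells that express them. Do this even if you have read about a knockout phenotype. Does a band of the correct size disappear with siRNA? Then commit the libraries. If nothing is detectable, evaluate that enzyme in a line that makes it.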